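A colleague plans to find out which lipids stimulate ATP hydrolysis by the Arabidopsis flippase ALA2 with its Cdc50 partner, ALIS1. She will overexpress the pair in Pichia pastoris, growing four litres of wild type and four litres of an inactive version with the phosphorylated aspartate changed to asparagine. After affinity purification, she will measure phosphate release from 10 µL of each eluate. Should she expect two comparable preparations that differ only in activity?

She may get them, but she should check before growing eight litres. Changing the phosphorylated aspartate can sharply reduce the amount of complex obtained. In Drs2p–Cdc50p overexpressed in Saccharomyces cerevisiae, D560N gives very low expression and purified yield of both subunits, whereas the inactive DGET-motif mutant E342Q purifies like wild type. Neither yield can be assumed for a plant flippase in Pichia. If her mutant is scarce, its 10 µL will contain too little complex to be a matched control.

I would add a pilot:

1. Make the glutamate-to-glutamine change in ALA2's dephosphorylation motif as well as the aspartate change.
2. Grow small cultures of wild type and two or three sequence-verified clones of each mutant together.
3. Blot equal amounts of membrane protein for ALA2 and ALIS1.

If only the aspartate mutant is low, in every clone, she should pursue the glutamate mutant. Disagreement among clones points to a clone or culture problem, and if both mutants are similarly low, swapping gains nothing. The four-litre culture should go to a mutant that retains both subunits and is inactive after a trial purification.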